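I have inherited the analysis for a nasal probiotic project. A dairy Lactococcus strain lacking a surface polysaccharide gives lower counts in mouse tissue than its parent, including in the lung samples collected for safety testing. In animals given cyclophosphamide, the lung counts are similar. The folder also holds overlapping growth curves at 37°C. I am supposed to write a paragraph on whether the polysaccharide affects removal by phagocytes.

Those curves cover only 37°C, yet healthy mice approach 38°C nightly, and cyclophosphamide can cool them by about a degree. A heat-sensitive mutant could therefore recover without phagocytes being involved.

I will request broth and agar assays at 36, 37, 38 and 39°C, then divide mutant growth rate by parent growth rate at each. I also need day and night core temperatures under drug and vehicle. If the ratio is worse at vehicle temperatures, my paragraph must wait until we know whether rescue survives warming treated mice to match controls.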